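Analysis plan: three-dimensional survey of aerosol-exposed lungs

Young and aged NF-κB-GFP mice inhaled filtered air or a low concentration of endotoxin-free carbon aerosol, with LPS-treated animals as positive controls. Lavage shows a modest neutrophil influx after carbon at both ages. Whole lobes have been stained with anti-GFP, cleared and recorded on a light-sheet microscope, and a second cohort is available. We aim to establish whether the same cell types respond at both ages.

The primary endpoint will be qPCR of purified type II cells and macrophages from the second cohort. After such mild exposure, anti-GFP staining may be blank throughout an inflamed lobe. Imaging more tissue does not lift weak signals above background, and bright LPS lobes validate only the detection of strong activation.

We will measure Cxcl1, Cxcl2, Cxcl5, Tnf, Nfkbia and Nfkbiz in at least four independent preparations per group, normalised to Actb and Hprt. A population qualifies as responsive when several targets rise reproducibly over its age-matched air control. GFP signal is not required.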